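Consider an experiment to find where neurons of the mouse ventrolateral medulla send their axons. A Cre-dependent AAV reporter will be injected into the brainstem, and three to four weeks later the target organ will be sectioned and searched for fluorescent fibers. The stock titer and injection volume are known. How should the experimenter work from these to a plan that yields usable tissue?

A usable specimen requires both visible axons and a mouse that stays well until collection. Therefore:

Usable fraction = fraction reaching collection healthy × fraction of those with visible axons.

Choosing neat stock for brightness considers only the second factor and assumes that surgical recovery settles the first. Yet practical experience shows that AAV at this site can produce abrupt toxicity after two to three weeks. With collection at three to four, the first factor remains open long after the wound heals. It follows that weight, breathing and activity need daily checks to the very end, with humane endpoints.

The second factor leaves room to use less virus. AAV9-CAG-FLEX-tdTomato diluted tenfold, to a nominal 1 × 10¹² vector genomes (vg)/ml, still labels axons in immunostained cardiac ganglia. The dose is:

vg = titer (vg/ml) × volume (nl) × 10⁻⁶.

Three 50 nl deposits thus deliver 1.5 × 10⁸ vg.

The first factor cannot be calculated from this dose, as the toxicity is unexplained and dilution is not proven to reduce it. So begin at tenfold dilution in a few Cre-positive mice, follow them for the full interval, and scale up when they finish healthy and labeled.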